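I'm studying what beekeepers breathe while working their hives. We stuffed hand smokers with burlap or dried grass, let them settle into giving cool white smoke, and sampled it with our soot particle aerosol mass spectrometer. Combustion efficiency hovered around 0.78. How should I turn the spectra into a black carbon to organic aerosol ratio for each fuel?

Most people would add C₁⁺ through C₅⁺, or every carbon cluster available. Your fuels are smoldering, however, so perhaps 90% of that cluster series could be spurious, likely from laser-charred organics. The excess starts and peaks at C₅⁺, so end your sum at C₄⁺.

Use (C₁ + C₂ + C₃ + C₄)/(relative ionization efficiency × collection efficiency), with nitrate-equivalent signals and a calibration on those ions, then divide by concurrent laser-on organics. Experience with this cutoff is sparse, so confirm each fuel against thermal-optical filter measurements.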